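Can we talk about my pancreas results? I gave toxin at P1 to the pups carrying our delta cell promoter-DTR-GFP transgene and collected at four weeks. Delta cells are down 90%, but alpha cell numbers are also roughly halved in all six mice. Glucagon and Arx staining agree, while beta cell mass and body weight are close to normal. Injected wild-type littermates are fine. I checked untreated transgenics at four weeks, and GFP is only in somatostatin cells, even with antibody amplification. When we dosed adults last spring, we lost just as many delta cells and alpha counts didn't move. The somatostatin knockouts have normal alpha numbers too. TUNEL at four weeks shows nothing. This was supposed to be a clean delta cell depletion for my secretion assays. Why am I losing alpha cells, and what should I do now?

Most likely your transgene is transiently expressed in neonatal alpha cells or their precursors, so the toxin killed them directly. Immature islet cells often share hormone promoter activity, and GFP at four weeks can't tell you what expressed DTR at P1. Your adult and knockout results argue against alpha cells needing delta cells or somatostatin, and TUNEL would have missed deaths weeks earlier.

Stain untreated P1 transgenics for GFP, glucagon, Arx and somatostatin. Even faint GFP in alpha cells would make them likely targets, since killing takes little receptor. Also collect pups about 24 and 48 hours after toxin for cleaved caspase-3 and alpha counts. If alpha cells look intact, continue daily for at least a week, since the timing in your line is uncertain and a brief, delayed wave of death is easy to miss. If alpha cells lack GFP, survive that period and fall behind later, consider lost precursors or, less likely, a neonatal need for delta cells. GFP in hormone-negative endocrine cells would favor precursors.

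For the secretion assays, dose adults, since you already know that spares alpha cells. If you need younger animals, find the earliest age at which GFP is restricted to delta cells, dose after that, and confirm alpha counts in a pilot. Treating isolated adult islets with toxin is another option. I wouldn't use the P1 cohort as a delta-specific depletion, because losing alpha cells alters insulin secretion as well as glucagon output.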